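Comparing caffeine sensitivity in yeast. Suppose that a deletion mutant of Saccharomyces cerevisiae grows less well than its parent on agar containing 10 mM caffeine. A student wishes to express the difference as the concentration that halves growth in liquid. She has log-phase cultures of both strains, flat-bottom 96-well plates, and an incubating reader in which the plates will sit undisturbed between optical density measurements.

Seed enough cells to cover each well floor evenly, usually a final cuvette OD600 near 0.01 in 200 µL. A far thinner inoculum looks adequate by counting statistics, but settled yeast multiply in place. They form islands that the beam hits or misses, and replicates diverge. Because the threshold is not universal, first test several densities in four wells apiece, keeping the lowest with uniform lawns and coinciding curves.

Prepare ten twofold caffeine dilutions, from a final 20 mM, plus untreated controls. Combine 100 µL of double-strength caffeine with 100 µL of double-strength cells, pipetting gently three to six times. Read every 20 minutes without shaking, and check the next day that treated wells which grew also contain lawns.

Take all ODs when the untreated parent leaves exponential growth, typically at 16–20 hours, and divide by each strain's own untreated value. Fit y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), where x is log10 concentration and H is the slope. Fitting growth rates can conceal differences, since strongly inhibited wells provide no usable rate.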